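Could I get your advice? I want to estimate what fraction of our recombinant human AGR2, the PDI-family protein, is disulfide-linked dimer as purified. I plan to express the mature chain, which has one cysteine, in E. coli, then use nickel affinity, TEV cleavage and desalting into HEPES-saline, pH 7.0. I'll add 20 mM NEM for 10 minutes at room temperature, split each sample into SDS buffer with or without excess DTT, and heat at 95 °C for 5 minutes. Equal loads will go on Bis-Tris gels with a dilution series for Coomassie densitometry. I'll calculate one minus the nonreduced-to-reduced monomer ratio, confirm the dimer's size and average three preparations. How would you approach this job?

The number we want is the covalent dimer present in the tube, so let's ask what could alter it on the way to the gel. The obvious danger is that free cysteines pair up during heating, giving a dimer of the right size that disappears with DTT. However, 20 mM NEM is a large excess at ordinary protein concentrations, and it caps accessible thiols quickly at pH 7.0. It also remains in the nonreduced sample to catch any cysteine exposed by unfolding. With one cysteine per chain, a disulfide dimer has no spare thiol to start an exchange.

AGR2 also dimerizes noncovalently, but hot SDS should separate those pairs. Leftover NEM could consume DTT, but we are adding DTT in excess. Oxidation during lysis or nickel purification is quite plausible, yet that belongs in an answer about the protein as purified. We just couldn't extend that answer to AGR2 in cells.

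Next comes the arithmetic. The reduced monomer band represents all chains, and the nonreduced monomer band represents those not linked to another chain. One minus their ratio therefore gives the fraction of chains in linked species, with no factor of two needed. A single cysteine cannot build larger disulfide oligomers, and the size check should expose most pairings with contaminants.

The least visible risk is that hot, unquenched NEM modifies some lysines in the nonreduced sample and changes its staining. I would expect a small effect, and substantial monomer loss without a matching dimer band would be apparent on these same gels. The dilution series covers saturation, although subtraction will naturally be imprecise if only a few percent is dimer.

I would go ahead as planned. I am fairly confident that the risk of a materially misleading estimate is low, with the result understood as the fraction of AGR2 chains in disulfide-linked dimers as purified.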